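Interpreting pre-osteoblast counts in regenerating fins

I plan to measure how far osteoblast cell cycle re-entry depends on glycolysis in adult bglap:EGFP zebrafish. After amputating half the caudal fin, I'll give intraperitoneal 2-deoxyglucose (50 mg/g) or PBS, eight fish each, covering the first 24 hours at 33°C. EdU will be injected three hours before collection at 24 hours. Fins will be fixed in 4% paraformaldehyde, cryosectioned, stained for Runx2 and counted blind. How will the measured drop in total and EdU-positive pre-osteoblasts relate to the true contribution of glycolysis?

The dose stands out: 50 mg/g is 50 g/kg, or 5% of body weight. That is roughly 300 mmol/kg, enough to about double body fluid osmolarity if absorbed. A 0.5 g fish would need 25 mg, which would not dissolve in a typical 10 µL injection.

Could lower counts reflect cell death? At a tolerated dose over 24 hours, that might be a minor contribution. At this dose, osmotic injury and systemic energy failure are likely, and the fish may not survive until collection. PBS controls share none of that stress. Dying cells would lower the Runx2 total, while sick survivors would incorporate less EdU, so even the EdU-positive fraction would mislead.

As written, the drop would probably overstate the specific contribution of glycolysis, by an amount you could not recover from the counts. Check whether the units or stock concentration were miscopied, then pilot doses roughly a hundredfold lower. With healthy fish and no rise in TUNEL-positive pre-osteoblasts, a lower EdU-positive fraction would support a role for glycolysis in re-entry.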